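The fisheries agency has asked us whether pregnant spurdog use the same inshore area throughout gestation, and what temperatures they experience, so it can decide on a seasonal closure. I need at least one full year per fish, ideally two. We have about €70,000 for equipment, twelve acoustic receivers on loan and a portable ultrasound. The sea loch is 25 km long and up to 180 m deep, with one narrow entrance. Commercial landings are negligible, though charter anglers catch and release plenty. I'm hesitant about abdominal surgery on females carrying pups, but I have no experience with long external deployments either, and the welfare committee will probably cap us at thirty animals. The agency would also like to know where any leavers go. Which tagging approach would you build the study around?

I'd build it around implanted acoustic transmitters with temperature and depth sensors. Your single entrance suits a receiver gate, the data don't depend on recapture, and implants can cover the nearly two-year gestation, which external tags are unlikely to manage.

- Implant about 24 females with 16 mm tags lasting at least three years, transmitting every two to three minutes on average. Use ultrasound to favour early pregnancies.
- Put four receivers in two lines at the entrance to give direction, and eight through the basins. Range test first, and download every three to six months.
- Moor temperature loggers at several depths, since the tags only provide readings near receivers.
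- Fit the other six females, ideally over a metre long, with small pop-up satellite tags shortly before you expect departures. Set them to release within twelve months, while leavers should be away. Some may end early or stay in the loch, and tracks will be coarse.

Tow each pop-up from paired padded plates, with the front wire through the cartilage at the base of the first dorsal spine. This can hold for a year, whereas wires further back in muscle alone can migrate out after six or seven months. Practise on a carcass to locate the cartilage and clear the hard spine and vertebral column.

Allow roughly €18,000 for transmitters, €27,000 for pop-ups and Argos time, and €18,000 for moorings and loggers, leaving €7,000 for losses, subject to quotes.

Implantation is well established in sharks, including spurdog, though evidence on pregnancy outcomes is limited. Have an experienced surgeon train you, use rod-caught fish, irrigate the gills and guide a small incision clear of the uteri by ultrasound. Offer the committee a first batch of five, with a month of detections reviewed before continuing.

If surgery is refused, use small fin-mounted acoustic tags, accepting more losses and probably a shorter record. Archival loggers give continuous temperatures, but are only worthwhile if charter records show frequent recaptures. If destinations are a low priority, drop the pop-ups and implant all thirty.

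Register your codes with the European Tracking Network so that leavers heard elsewhere can be reported. Also give every fish a visible ID tag and brief the skippers, because rescanning recaptures is your best evidence that pregnancies continued.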